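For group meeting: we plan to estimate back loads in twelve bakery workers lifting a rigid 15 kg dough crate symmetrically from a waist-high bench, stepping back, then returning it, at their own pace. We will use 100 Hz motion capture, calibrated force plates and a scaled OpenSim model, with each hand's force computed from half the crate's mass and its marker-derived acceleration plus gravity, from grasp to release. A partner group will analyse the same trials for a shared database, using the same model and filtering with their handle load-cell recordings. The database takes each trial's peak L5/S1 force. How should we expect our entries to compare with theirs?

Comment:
Since both groups share the trials, model and filtering, any disagreement has to enter through the hand forces. While the crate is airborne, our calculation is just Newton's second law for a rigid body, so the summed force should match the load cells. Dough could shift a little, but hardly enough to matter at this pace. Differentiating markers twice adds noise, although filtered 100 Hz data should describe such slow movement well.

We also assume an equal split between hands and miss any inward squeeze or twist on the handles. In a symmetric lift, the left and right differences largely cancel at L5/S1, and squeezing mainly loads the arms and shoulders. We would expect some scatter from this, with little consistent bias.

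Our window, however, runs from grasp to release, and at both ends the bench is holding the crate. A stationary crate has zero acceleration, so our formula gives the hands all 147 N even when the handles carry almost nothing. At set-down it also credits the hands with the upward force by which the bench stops the crate. The load cells will register the real, gradual transfer.

That would be harmless if the peak came during carrying, but with a waist-high bench the load's horizontal distance dominates, and reach is greatest around pickup and replacement. At half a metre, the crate's weight contributes about 74 Nm, or roughly 1.5 kN through a five-centimetre extensor lever arm. The peaks will differ by much less, because their record includes full loading just after lift-off. Still, any extra lean while grasping or releasing, or a firm landing, could give us a false maximum.

We therefore expect our entries to run higher on average, with close agreement wherever our peak falls in the airborne phase, though results on this peak overestimate differ between labs. We are fairly confident of the direction and less sure of the size. Before submitting, we should identify lift-off and touchdown from the crate markers and flag peaks that fall during bench contact.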